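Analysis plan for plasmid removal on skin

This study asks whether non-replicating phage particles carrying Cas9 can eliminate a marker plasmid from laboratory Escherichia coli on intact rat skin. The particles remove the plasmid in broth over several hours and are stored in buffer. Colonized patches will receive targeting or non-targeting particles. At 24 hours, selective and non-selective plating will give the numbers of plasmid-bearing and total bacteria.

The default would be to apply the buffer stock and compare counts. However, small drops evaporate in some 15 minutes, probably halting Cas9 expression even after successful adsorption, so a null result would be uninterpretable.

Our primary comparison will therefore use particles in antimicrobial-free hydrogel, with a pilot confirming that patches stay wet as long as plasmid removal takes in broth. The effect will be mean log₁₀ plasmid-bearing CFU in non-targeting gel minus that in targeting gel. Because gel is untested for this organism and particle type, we will repeat the comparison in buffer.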